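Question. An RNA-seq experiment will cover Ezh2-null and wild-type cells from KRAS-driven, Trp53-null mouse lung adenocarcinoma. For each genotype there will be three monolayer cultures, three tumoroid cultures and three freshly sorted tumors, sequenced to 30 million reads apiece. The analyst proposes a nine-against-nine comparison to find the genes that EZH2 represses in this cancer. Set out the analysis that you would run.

Model answer. The proposal treats cells living under different conditions as replicates of one response. When the effect of a perturbation depends on those conditions, averaging dilutes changes confined to one setting, and cancels those that run in opposite directions.

With three growth systems in each group, the pooled list would understate what EZH2 does, and could credit tumors with a change contributed entirely by monolayers.

Which genes respond to Ezh2 loss does depend on the system here. Hox genes rise only in monolayers, and many signatures enriched there are depleted in null tumoroids and tumors. Hox silence in tumoroids probably reflects leftover promoter H3K27me3, whereas Foxp2 loses that mark and rises.

I would compute three separate null versus wild-type contrasts. Before filtering, I would examine Hox counts and label silent genes as unexpressed. I would then take genes upregulated in both tumoroids and sorted tumors, at log fold change above 0.5 and FDR below 0.05, map H3K27me3 in the tumoroids, and shortlist those whose peaks disappear or drop at least twofold.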